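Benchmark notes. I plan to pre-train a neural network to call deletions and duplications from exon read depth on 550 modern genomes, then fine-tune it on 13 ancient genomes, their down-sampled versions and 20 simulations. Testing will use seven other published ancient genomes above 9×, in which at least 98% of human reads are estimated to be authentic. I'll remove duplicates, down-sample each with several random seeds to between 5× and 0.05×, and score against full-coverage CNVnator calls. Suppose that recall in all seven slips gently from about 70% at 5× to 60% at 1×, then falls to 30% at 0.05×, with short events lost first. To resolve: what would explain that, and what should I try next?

The likeliest explanation is that too few reads remain to measure depth over short regions. Next, try pooling evidence across neighbouring exons and flanking sequence, with wider windows at lower coverage.

Assuming roughly 60-base reads, a 1,000-base region receives about 80 reads at 5×, 17 at 1× and one at 0.05×. Sampling noise rises from about 11% to 25% to over 100%, while a single-copy change shifts depth by only 50%. This accounts for both the gentle decline followed by a collapse and the early loss of short events.

Human contamination could partly fill in deletions, but at 2% it would move a heterozygous deletion's relative depth only from 0.50 to 0.51. Its fraction also stays the same on average during down-sampling, so it cannot explain the trend.

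Fine-tune with more examples below 1×, supply coverage as an input, and report recall and precision by event length, measured as agreement with CNVnator. At 0.05×, restrict claims to events spanning roughly 100 kilobases of usable sequence or more.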